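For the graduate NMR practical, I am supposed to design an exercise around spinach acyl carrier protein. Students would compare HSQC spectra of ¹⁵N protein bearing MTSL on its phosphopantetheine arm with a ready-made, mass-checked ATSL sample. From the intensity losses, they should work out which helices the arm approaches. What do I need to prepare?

I can't trust that ready-made control on mass alone. ATSL-loaded mACP9, another carrier protein, has one correct mass yet shows doubled amide peaks, including where PREs are strongest. Its MTSL form, reduced with ascorbate, gives single peaks near the holo positions. The spinach protein might escape the trouble, but I won't count on that. Students will finish their paramagnetic spectra, add fivefold ascorbic acid, wait two hours at 25 °C, check pH and complete recovery, and remeasure. I'll supply a matched probe-free spectrum and have them accept only single, full-strength peaks lying close to it.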